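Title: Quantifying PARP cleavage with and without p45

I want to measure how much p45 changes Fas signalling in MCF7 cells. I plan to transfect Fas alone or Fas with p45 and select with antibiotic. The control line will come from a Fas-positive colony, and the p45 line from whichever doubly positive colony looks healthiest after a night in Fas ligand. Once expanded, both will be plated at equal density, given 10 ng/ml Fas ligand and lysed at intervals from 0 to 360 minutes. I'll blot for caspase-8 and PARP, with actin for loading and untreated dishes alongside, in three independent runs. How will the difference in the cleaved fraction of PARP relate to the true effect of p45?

Cleaved PARP reports executioner caspase activity, mainly caspase-7 in MCF7 cells, which lack caspase-3. That deficiency may slow cleavage, but both lines share it. The blot cannot distinguish protection by p45 from low surface Fas, reduced caspase-8, or high c-FLIP or Bcl-2.

Such differences are common among clones and can be as large as a transgene's effect. Ordinarily they could fall either way, but here only the p45 colony is chosen for withstanding Fas ligand, which is essentially the outcome being measured. Overnight exposure also removes its most sensitive cells if the treated colony is the one expanded. Even if p45 did nothing, this line would probably show weaker, later cleavage of both caspase-8 and PARP. Actin and untreated dishes would look normal, and three runs would reproduce the same clonal difference.

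The measured difference will therefore most likely overstate protection by p45, and could create it entirely, by an amount that these two lines cannot reveal. Colonies should be chosen by expression alone, without ligand exposure, comparing several per group or pooled populations with matched surface Fas. Better still, inducible p45 in one Fas-expressing line would allow cleavage to be compared in the same background.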